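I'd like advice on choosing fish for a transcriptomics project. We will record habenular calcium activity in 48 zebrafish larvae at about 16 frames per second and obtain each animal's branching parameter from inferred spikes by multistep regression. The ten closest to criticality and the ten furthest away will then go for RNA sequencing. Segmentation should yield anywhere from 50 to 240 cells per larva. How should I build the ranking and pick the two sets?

Settle whether cell yield affects the ranking before you sequence anything. In this kind of recording, the estimated branching parameter, m, drops when fewer neurons are included. Your "furthest" set could partly be the larvae that segmented poorly, and the expression differences would inherit that selection.

For every larva, draw many random sets of 25, 50, 100, 150 and 200 cells, as far as its yield allows. Sum each set's spikes per frame, refit m, and plot the mean against set size, ending at the full count.

If the curves are level over the range of yields, rank on all cells. If they are still climbing, each value is a possible lower bound, and the first thing to try is a second ranking at one shared count, as high as practical, averaged over draws. Repeat it at other counts. Matching discards cells, excludes larvae below the cutoff and can leave a bias that depends on true m, so show it alongside the all-cell ranking. Sequence the larvae that stay near the top or bottom across these rankings.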